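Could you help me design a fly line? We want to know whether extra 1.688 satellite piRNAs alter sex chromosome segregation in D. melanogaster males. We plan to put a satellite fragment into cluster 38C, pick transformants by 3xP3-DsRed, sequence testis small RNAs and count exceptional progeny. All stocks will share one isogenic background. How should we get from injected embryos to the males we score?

Background variation is the usual worry with segregation assays, but your isogenic stocks cover that. I would think harder about the strong promoter you are bringing into a locus with its own unusual way of being transcribed.

A heterochromatic cluster's products must be made and routed properly to work, and a foreign promoter may disturb this, yielding RNAs that are counted but inactive. That mechanism is untested, and the evidence for masking rests on one construct. Still, if 3xP3 does this at 38C, you would see extra satellite reads and normal segregation, and wrongly dismiss a connection.

Because a retained marker can hide an effect despite confirmed overexpression, build the donor with loxP sites around DsRed and its promoter. Validate the insertion, cross to Cre, recover nonfluorescent chromosomes and cross Cre out. Confirm by PCR that the marker has gone and the satellite remains. Then score and sequence parental, marked and marker-free males, treating the last as the real test.

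For corroboration, raise the RNAs from the native satellite. Kipferl knockout is a candidate, though it affects other repeats too. Count it only once replicated sequencing shows that 1.688 small RNAs rise in testes of the genotype you score.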